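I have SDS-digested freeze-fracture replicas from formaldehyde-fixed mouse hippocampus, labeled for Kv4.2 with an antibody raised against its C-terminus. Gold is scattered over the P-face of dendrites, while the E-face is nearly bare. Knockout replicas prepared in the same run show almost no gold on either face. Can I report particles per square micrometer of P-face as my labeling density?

Yes. The labeled face can contradict the immunogen, as happens with K57/1, which was raised against an extracellular Kv4.2 loop but labels the P-face in fixed rodent brain. Your antibody, however, targets the cytoplasmic C-terminus, and cytoplasmic epitopes normally label the P-face. Prediction and observation agree, and your knockout supports specificity, so there is nothing to resolve. Divide the P-face particle count by the P-face area sampled, subtract the equivalent knockout density, and summarize the values for each animal.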